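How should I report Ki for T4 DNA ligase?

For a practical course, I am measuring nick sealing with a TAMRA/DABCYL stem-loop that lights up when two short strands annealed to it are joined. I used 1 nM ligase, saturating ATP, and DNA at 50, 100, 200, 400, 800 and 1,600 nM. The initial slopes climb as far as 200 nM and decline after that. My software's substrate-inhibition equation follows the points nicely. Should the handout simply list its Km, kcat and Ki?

Hold off on Ki, because the downturn may belong to the probe. Concentrated molecular beacon can brighten with a delay, lowering the early slope even when the enzyme is uninhibited. An inhibition equation will fit that shape anyway. A plain Michaelis–Menten fit to everything should instead underestimate Vmax and Km. I would repeat the experiment as follows.

1. Most importantly, move the series below the likely ceiling of roughly 300 nM. Use 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate. Keep ATP saturating, and reduce the ligase if the lowest wells deplete too quickly.

2. Add 300, 600 and 1,200 nM as diagnostics. The ceiling is poorly documented and its cause is untested, so yours may differ.

3. Make calibration series of nicked beacon and of sealed beacon, in which one continuous strand replaces the two short ones. Your conversion factor is the sealed slope minus the nicked slope. Matched standards correct static signal loss, but you cannot count on them to correct a delay.

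4. Look at every raw trace, and set a cutoff safely below the first lag or falling rate.

5. Test the downturn with a fluorescently end-labelled, quencher-free substrate across your whole range under matching conditions. Stop early, run a urea gel, and compare fraction ligated × substrate concentration. The fraction alone falls with ordinary saturation. Consider Ki only if gel rates fall too. Keep high wells that lack a lag and match the gel.

6. Divide valid initial slopes by the conversion factor, fit v = Vmax[S]/(Km + [S]), and calculate kcat = Vmax/[E].

7. Refit without the highest retained concentration to check stability, and report what you excluded and why.

Expect modest precision, since twice Km gives only two-thirds of Vmax. If Km approaches or exceeds your ceiling, use gel time courses.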